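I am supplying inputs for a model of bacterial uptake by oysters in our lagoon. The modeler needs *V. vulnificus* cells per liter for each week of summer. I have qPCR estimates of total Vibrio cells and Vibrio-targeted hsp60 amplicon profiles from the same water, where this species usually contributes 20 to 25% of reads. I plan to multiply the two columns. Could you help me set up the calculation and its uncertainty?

That product would probably give your modeler about twice the real concentration. *V. vulnificus*, like *V. cholerae*, tends to claim more of the hsp60 reads than its cell numbers warrant. Having a gene copy on each chromosome may help explain this, as may primer binding. Even a perfect qPCR total leaves that error intact.

Correct the fraction before multiplying. Extract and sequence balanced and skewed mixtures of counted cells of your lagoon's main vibrios. Remove off-target reads and pool both gene copies under their species. The balanced mixture gives each efficiency, e = read share / cell share. For weekly read shares r, calculate:

Cells per liter of species i = total Vibrio cells per liter × (r_i/e_i) / Σ(r_j/e_j).

Test the corrected fractions on the skewed mixtures. Build your interval from those errors, the qPCR uncertainty and a range of efficiencies for species you omitted.

If the model must run sooner, flag the inputs as probably high. Avoid a fixed factor of two, because that estimate is thinly supported and shifts with protocol and community composition.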